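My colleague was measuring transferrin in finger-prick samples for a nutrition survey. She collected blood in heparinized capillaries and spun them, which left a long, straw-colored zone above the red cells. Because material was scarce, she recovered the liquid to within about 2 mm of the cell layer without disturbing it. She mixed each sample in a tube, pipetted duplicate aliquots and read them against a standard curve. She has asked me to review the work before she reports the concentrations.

The procedure is sound, and she can calculate her results in the usual way.

The detail worth a second look is how close she came to the red cells. That matters when whole blood wicks along a glass-fiber strip and dries there. The first 5 mm of plasma on such a strip can yield almost double the protein per area found farther along, even when it looks clean. Because area stands in for volume, including that band inflates the concentration. One would then discard it, extract the stretch from 5 to 20 mm, and correct shared shifts among replicates using total protein.

Her plasma, however, was separated by spinning and stayed liquid. She mixed it and measured its volume with a pipette, so each aliquot represents everything she recovered. Leaving an extra margin would only waste sample, and scaling to total protein would remove real differences between participants.

She should confirm that her controls pass and her duplicates agree, multiply each mean reading by its dilution factor, and report the values.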